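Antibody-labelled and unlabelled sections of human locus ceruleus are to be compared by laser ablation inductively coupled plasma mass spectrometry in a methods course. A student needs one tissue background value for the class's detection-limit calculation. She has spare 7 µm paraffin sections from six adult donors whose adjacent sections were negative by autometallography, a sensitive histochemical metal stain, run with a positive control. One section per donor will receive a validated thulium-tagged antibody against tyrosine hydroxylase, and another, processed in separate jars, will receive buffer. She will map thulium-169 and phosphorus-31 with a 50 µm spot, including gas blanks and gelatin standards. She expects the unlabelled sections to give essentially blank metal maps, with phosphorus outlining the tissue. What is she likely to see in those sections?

The negative autometallography offers limited reassurance, since it detects only certain metal deposits, such as those of mercury, silver and bismuth. Adult locus ceruleus contains neuromelanin, which binds iron, copper and other metals, so these sections may well be rich in metal despite the stain.

The instrument, however, will record only ions at mass-to-charge ratios of 169 and 31. Iron, copper, zinc and mercury will not appear in either channel. Thulium is among the rarest lanthanides and has no known biological role, so even with some enrichment in pigment, the native amount should be negligible in a spot containing only about 14 picolitres of tissue.

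Other ions could imitate thulium. Europium-153 oxide falls at mass 169, but it would be a small fraction of an element already at ultratrace levels. Gadolinium retained from contrast imaging is more plausible in adult donors, but its main oxides fall at 171 and above. The hydroxide at 169 requires gadolinium-152, only 0.2% of the element, and carbides and nitrides form inefficiently. Transfer of tagged antibody would be a stronger source, but separate jars close the obvious route, and the gas blanks will show instrument background.

A blank map could also reflect poor sensitivity or failed ablation, which the gelatin standards and phosphorus channel would expose. Paraffin processing removes much of the phospholipid, but phosphorus in nucleic acids and proteins remains and should distinguish tissue from its surroundings, although a 50 µm spot will not resolve individual neurons well.

She is therefore likely to see phosphorus outlining the tissue and thulium at or near the gas blank, with sparse counts and no distinct locus ceruleus. That is a suitable tissue background for the thulium detection limit, and she should proceed as planned.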